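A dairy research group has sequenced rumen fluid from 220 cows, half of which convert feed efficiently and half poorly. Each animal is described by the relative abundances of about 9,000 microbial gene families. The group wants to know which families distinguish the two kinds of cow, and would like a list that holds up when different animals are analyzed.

Genes travel together in genomes, so their abundances are correlated and a classifier can substitute one for another. Rankings can therefore shift while accuracy stays put. If a family passes a cutoff with probability q, its chance of passing in ten splits, treated roughly as independent, is q¹⁰. At q = 0.8, that is about one in ten. Ranking stability thus governs whether anything survives.

Averaging reduces ranking noise, so fit 20 random forests in each of ten training sets, varying the seed and validation subset, and average their normalized Gini importances. SHAP tends to give less repeatable selections at similar accuracy. Sort the averages, keep families above the knee (the point farthest below the line joining the curve's ends), and intersect the ten lists.

Redundancy also means that, when classes separate easily, refitting and pruning can remove informative families without lowering AUC. Save up to five rounds and look earlier if the best-scoring list is tiny.

Gini's advantage does not follow from this algebra, and laboratories report mixed results. Compare both metrics' selection frequencies on identical splits.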